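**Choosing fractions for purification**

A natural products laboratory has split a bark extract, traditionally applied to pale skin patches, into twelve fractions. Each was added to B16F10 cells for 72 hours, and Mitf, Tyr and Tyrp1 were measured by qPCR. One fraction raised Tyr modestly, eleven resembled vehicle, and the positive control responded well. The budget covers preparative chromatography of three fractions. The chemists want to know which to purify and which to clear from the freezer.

Expression data from B16F10 monoculture show what a substance does without the αMSH and other signals that keratinocytes supply in skin. A fraction that amplifies those signals can therefore look identical to an inert one. The positive control cannot expose the difference, because it provides its own stimulus. Keep all twelve fractions, and rank them only after testing them with a trace of hormone.

1. Titrate αMSH from 0.02 to 20 nM. Take the highest concentration that leaves transcripts, tyrosinase activity and melanin at baseline, probably near 0.2 nM. This priming dose is the critical choice, since full stimulation could conceal amplification.
2. Prepare vehicle, priming alone, a 20 nM αMSH positive control, and non-toxic doses of each fraction with and without priming. Match the solvent. If space is short, run the primed wells first.
3. Add fraction and hormone together in phenol red-free medium, and collect RNA at 72 hours.
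4. Check that the positive control induces Mitf and Tyr, although Tyrp1 may not follow. If priming alone rises above baseline, repeat with less.
5. Calculate 2^(−ΔΔCt) against priming alone for primed wells and against vehicle for unprimed wells. Test the fraction-by-αMSH interaction by two-way ANOVA on ΔCt.
6. Confirm dose-dependent hits, still primed, by L-DOPA oxidation at 475 nm and by cellular and secreted melanin at 405 nm. Subtract fraction blanks and normalize to protein.

Spend the budget on the strongest confirmed responses. A fraction that works only with priming is a potentiator, and its subfractions must also be assayed with priming, or the activity may seem to vanish during purification.

The ranking may not change. Support for this approach comes from one formulation in one mouse line, with dependence on priming shown only for transcripts. The paired wells will reveal whether it matters for this bark, but they cannot establish efficacy in human skin.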